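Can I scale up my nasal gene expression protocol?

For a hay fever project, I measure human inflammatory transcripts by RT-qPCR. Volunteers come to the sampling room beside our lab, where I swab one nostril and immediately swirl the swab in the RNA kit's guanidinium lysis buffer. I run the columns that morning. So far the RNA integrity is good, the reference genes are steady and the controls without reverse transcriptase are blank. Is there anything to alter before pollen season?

Best answer: You can carry on with the protocol you have.

Nasal secretions are rich in RNases, and these cause trouble when a swab spends hours or days in a liquid that leaves them working. For viral swabs sent without refrigeration, one remedy is to have proteinase K and water waiting in the collection tube, since adding the enzyme after delivery leaves the whole trip unprotected.

In your case, the swab goes from the nostril straight into guanidinium. That denatures RNases at the moment of collection, so there is no unprotected period to cover. Your good RNA integrity is consistent with this. Switching to enzyme in water would replace an established way of preserving cellular transcripts with one that you would have to validate from scratch.

Have the lysis tubes ready before each appointment, mix each swab thoroughly and extract the same morning. Include the kit's DNase step if your assays require it, and freeze the eluates at −80°C. Keep your existing controls, and confirm that the reference genes remain steady once volunteers develop symptoms.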